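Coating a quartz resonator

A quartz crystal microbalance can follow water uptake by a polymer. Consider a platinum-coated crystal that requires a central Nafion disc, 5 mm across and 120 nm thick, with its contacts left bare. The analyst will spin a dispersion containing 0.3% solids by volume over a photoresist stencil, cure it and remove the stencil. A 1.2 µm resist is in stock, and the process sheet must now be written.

The telling detail is the solids content. Dividing 120 nm by 0.003 gives 40 µm of liquid, so a stencil ten times the finished film would still be submerged for most of the drying. The resulting continuous skin may drag the disc away during stripping. Begin instead with resist 15–20 µm tall, whose walls should emerge early enough for the disc to dry in isolation. This height comes from practical experience, and the true minimum is unknown. Inspect the disc's edge on a trial piece before committing good crystals.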